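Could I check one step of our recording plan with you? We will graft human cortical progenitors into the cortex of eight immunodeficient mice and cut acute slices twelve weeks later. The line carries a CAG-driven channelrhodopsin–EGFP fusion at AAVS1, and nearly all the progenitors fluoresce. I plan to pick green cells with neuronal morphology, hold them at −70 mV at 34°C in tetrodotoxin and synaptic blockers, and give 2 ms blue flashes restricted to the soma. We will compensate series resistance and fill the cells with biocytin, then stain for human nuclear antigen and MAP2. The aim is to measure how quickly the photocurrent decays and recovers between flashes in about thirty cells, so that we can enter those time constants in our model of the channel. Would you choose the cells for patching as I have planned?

Green fluorescence is an unusually direct guide here, because the fluorophore is part of the channel you want to measure. Some cells may turn the transgene down as they differentiate, even with CAG at AAVS1, and your eye will favour the brighter ones. That would matter if you were estimating how much of the graft responds, or its average current. Decay and recovery, however, are properties of individual channel molecules and depend little on how many a cell carries, so silencing would mainly cost you searching time.

A membrane-bound label can make an unlabelled soma look green when it is wrapped in fluorescent processes, so you might occasionally patch a mouse neuron. With tetrodotoxin and synaptic blockers present, that cell would not give a light-driven synaptic response to mistake for a photocurrent. Your biocytin fill and human nuclear antigen stain will check its origin independently, and MAP2 will help catch any progenitor or glial cell whose shape misled you.

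Would immaturity distort the numbers? Human neurons twelve weeks after grafting will still be young and uneven in their development, which strongly affects firing. You are measuring a light-gated current at fixed voltage and temperature, though, so two major influences on its kinetics are controlled. Small cells with high input resistance are generally easier to clamp, too. Lighting only the soma limits slow, filtered contributions from distant dendrites, and series resistance compensation reduces the voltage error in strongly expressing cells, which is the main way brightness could bias a time constant. The blue light used to find the cells will desensitise some channels, but they recover over seconds to tens of seconds, and sealing and settling ordinarily take longer.

Yes, I would choose the cells just as you have planned. About four per mouse is a reasonable yield, although graft survival makes that less certain than the selection method. I am confident that these cells will give suitable time constants for your model at −70 mV and 34°C.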